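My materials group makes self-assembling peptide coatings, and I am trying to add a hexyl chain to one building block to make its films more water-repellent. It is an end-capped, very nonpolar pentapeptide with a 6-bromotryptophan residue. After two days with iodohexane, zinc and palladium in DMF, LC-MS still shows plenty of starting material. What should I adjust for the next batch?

Most people would raise the temperature or add catalyst, but neither reliably rescues a peptide that is barely dissolved. With hydrophobic substrates in pure DMF, poor solubility commonly accompanies both stalling and bromine loss. Make up the next batch in dry DMF and DMSO, three parts to two, and see whether it dissolves. DMSO is compatible with the coupling, though going to all DMSO tends to cost yield. That proportion is only a lightly tested starting point, so run a small 3:1 vial too and keep whichever gives more hexylated peptide and less debromination.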